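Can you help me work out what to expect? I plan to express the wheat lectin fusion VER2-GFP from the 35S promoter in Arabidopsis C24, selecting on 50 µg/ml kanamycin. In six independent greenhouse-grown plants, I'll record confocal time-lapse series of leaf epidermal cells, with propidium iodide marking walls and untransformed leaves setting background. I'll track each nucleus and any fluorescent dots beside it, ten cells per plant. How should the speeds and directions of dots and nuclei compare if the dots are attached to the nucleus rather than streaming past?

Let's start with what tracking relies on: living cells, recognizable objects and frames close enough together to follow them. Leaf epidermis suits this well. Its nuclei move intermittently, at very roughly a few micrometres per minute or less, whereas streaming particles can travel micrometres per second. Frames every second or two, continued for several minutes, should capture both.

We should ask whether overexpression or imaging could manufacture the dots or the movement. Free GFP is generally diffuse in these cells, and nuclei move naturally. To mislead us, damage would have to stall streaming so that loose dots merely sat beside the nucleus. That is unlikely under modest illumination, and we would see the stalled cytoplasm or, in badly damaged cells, propidium iodide in the nucleus. The fusion could aggregate, which would matter for claims about native VER2, but an aggregate still either travels with the nucleus or passes it.

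We might also mistake shared specimen drift for attachment. The stained walls give us a fixed reference, so we can subtract that.

So we expect attached dots to match the nucleus in speed and direction, starting, stopping and reversing with it while staying at a nearly constant distance from its edge. Nuclear rotation or shape changes will add some local sliding. Streaming dots should usually move much faster, follow their own paths and leave the nucleus behind. Periods when the nucleus clearly moves will be the most informative, and your design should distinguish the two cases.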